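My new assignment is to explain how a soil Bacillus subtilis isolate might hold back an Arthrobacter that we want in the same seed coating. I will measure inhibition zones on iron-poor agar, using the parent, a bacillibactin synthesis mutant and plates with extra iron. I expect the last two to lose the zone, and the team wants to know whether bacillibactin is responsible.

First I need to put pure bacillibactin on the Arthrobacter lawn at the level the parent produces. The mutant can show that a gene is necessary, but cannot identify the active molecule. Extra iron represses the same pathway, so it gives me no independent support.

Siderophores often do starve competitors of iron, and this one may. Still, in Pseudomonas putida W15Oct28 these two tests abolish antagonism that pyoverdine cannot explain alone. For a Bacillus, I take that as grounds for checking.

I will obtain iron-free bacillibactin, confirm its purity by HPLC and use it as a standard to measure the amount around parent colonies. I will then apply that amount alone and beside the mutant on our original agar, with solvent and iron-loaded controls. A matching zone from the compound alone that disappears with loading lets me credit iron sequestration. A zone only near the mutant means I must look into rescued growth, signalling and synergy.

I will also measure bacillibactin and activity in regulatory mutants and several low-iron media, assaying the extracts on the same agar. A bacillibactin-rich but inactive extract would show that it is not enough, though it could still help.

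Should the pure compound fall short, I will fractionate parent and mutant cultures in parallel. A starting point borrowed from the pseudomonad is extraction of supernatant with 0.4 volumes of ethyl acetate, followed by reversed-phase HPLC with a hold at 100% acetonitrile for very hydrophobic material. I will test each fraction and the leftover aqueous layer, and budget for less than a milligram per litre. I will delete other candidate pathways too, including lipopeptide synthesis, reading a shrunken zone as a hint of several contributors.

Until a purified substance reproduces the zone at a realistic dose, I will tell the team no more than that inhibition requires the gene and low iron.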